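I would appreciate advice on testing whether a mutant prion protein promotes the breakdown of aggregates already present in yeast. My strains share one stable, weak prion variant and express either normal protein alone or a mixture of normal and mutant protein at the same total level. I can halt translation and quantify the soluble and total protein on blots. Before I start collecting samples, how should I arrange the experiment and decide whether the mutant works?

A quick reading could dismiss an active mutant because its soluble band fails to rise. Aggregates go on capturing monomer after translation stops, so the soluble pool in a weak variant ordinarily drains. Extra disassembly may show only as the disappearance of that drop.

Begin with a wild-type pilot to measure the drop, trying about 100 minutes. Next, take starting samples from five or more log-phase cultures of each strain. Give half of each culture cycloheximide, and give the other half cycloheximide plus 3 mM guanidine hydrochloride to inhibit Hsp104. Measure soluble protein by gel entry after incubation in 2% SDS at 53°C, and boil aliquots for totals.

Divide each final soluble signal by its starting value. A positive call needs two statistically supported findings: the mutant's ratio exceeds the wild type's, and guanidine brings the mutant's decline back. The latter argues against simple failure to incorporate. The ratio need not exceed 1.

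Use guanidine-treated wild type to judge general drug effects. Do not demand curing, and increase the mutant's share before accepting a negative.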